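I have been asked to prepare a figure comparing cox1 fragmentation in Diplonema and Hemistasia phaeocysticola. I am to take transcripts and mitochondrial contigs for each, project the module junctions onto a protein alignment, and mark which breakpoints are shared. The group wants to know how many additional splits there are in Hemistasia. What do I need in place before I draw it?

My count of splits depends on the module lists, and every spurious mini-module adds a breakpoint. Diplonema cox1 is easy, since it aligns throughout except for added uridines and the tail. In Hemistasia cox1, some apparent mini-modules fit the DNA beside a neighbour when A-to-I and C-to-U changes are permitted. They are probably edited ends, so I can't just turn alignment gaps into modules.

For each gap I'll take both neighbours in transcript orientation and align outward into their flanks. I'll let genomic A pair with cDNA G and genomic C with cDNA T, accept known DNA variants, and allow up to about 50 Ts on the upstream piece. Many shuffled flanks, handled the same way, will give me the chance level.

I mustn't overmerge either, because that would hide real splits. For stretches of a few bases, I'll want precursor reads with the edited stretch between module body and untrimmed flank.

I'll merge the clear winners, search all contigs and DNA reads as tolerantly for the others, and draw whatever remains as unassigned, outside the count.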